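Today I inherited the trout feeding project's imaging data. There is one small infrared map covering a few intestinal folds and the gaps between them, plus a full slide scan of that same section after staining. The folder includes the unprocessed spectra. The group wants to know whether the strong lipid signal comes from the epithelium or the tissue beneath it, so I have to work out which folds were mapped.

I should identify background in both images and rank positions by restricted mutual information. With so much empty space around the folds, plain mutual information (MI) could favor a place where spectral tissue clusters sit neatly over glass. It only measures predictability, so a separate background label would not rescue it.

I will find empty spectra from their integrated absorbance before scattering correction, which would disguise them. Empty scan pixels are those left nearly white after subtracting the glass color in optical density. Once pixel sizes agree, I will divide the tissue into eight spectral and ten color clusters.

Each position gives me MI with background counted, a fraction b that is blank in both images, and a fraction m that is blank in just one. I want the highest MI + m·log(1−α) + b·log(1 + αm/b), taking the last term as zero at b = 0. Working entirely in bits with α = 0.25, mismatches cost at most 0.42m, and tissue pairings stay unconstrained.

I have no validation for fish gut, so I will look for matching internal structures, low m, and a location that survives different α values and cluster counts.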